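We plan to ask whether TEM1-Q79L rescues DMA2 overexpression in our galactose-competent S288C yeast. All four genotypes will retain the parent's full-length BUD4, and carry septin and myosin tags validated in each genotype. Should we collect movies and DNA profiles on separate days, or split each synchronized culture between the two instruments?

**Best answer:** Many people would question the tags, but you have validated them.

You will be merging assays into one account of rescue, which goes wrong when a stock's inherited defect is corrected for one assay and left in another. In W303, repairing truncated BUD4 for filming changes the outcome: hyperactive Tem1 still clears septins and supports growth, but no longer restores division by cytometry.

That confusion requires two versions of the background. Your strains have no truncation to repair, so your movies, profiles and conclusion all concern the same cells, whatever degree of rescue they show.

Use your four strains and split each culture, which removes day-to-day variation between assays. Induce 30 minutes before G1 release, film about every two minutes, and sample into the second cycle.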